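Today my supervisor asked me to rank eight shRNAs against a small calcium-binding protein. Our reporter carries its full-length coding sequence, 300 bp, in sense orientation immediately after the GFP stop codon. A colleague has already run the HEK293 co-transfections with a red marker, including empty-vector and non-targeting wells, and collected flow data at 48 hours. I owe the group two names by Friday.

The entire insert is only 300 bp, so every site is already close to GFP. Full-length reporters worry me when they carry something like 1.5–3 kb, because knockdown can then read low and distant sites tend to fare worse. In that case I would make separate reporters of about 400–650 bp. Ours is shorter than one of those pieces, so I'll analyse the existing data as usual.

For each colour, I'll multiply the percentage of positive cells by their geometric mean fluorescence. Calling those indices G and R, and the empty-vector values G₀ and R₀, I get percentage knockdown from 100 × [1 − (G/G₀)/(R/R₀)]. All eight hairpins can be compared directly.

I want candidates above roughly 75% whose R/R₀ stays near one. Hairpins sometimes brighten reporters nonspecifically, so I'll inspect the red values and the non-targeting wells before trusting the order. Then I'll send the group the top two and arrange the routine confirmation on the native transcript.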